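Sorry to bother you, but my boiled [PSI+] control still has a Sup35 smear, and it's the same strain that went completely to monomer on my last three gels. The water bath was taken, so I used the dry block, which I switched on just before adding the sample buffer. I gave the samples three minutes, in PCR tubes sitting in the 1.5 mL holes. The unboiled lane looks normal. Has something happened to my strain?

Your strain is almost certainly fine, and the sample just didn't get hot enough. A dry block usually needs 10 to 20 minutes to reach temperature, and PCR tubes in 1.5 mL holes are mostly surrounded by air, so they heat poorly even in a hot block. Sup35 polymers survive warm SDS, and your normal unboiled lane is good evidence that the prion hasn't changed.

Next time, preheat the block to 95 to 100 °C, confirm it with a thermometer, and give the samples ten minutes in buffer containing 2% SDS. Use 1.5 mL tubes that fit snugly, with cap locks, and spin down the condensation before loading. If you prefer PCR tubes, a thermocycler at 99 °C with the heated lid on is ideal, and saves waiting for the bath.

If you have any sample left, reheat half of it properly and run it beside the other half and an unboiled aliquot. The smear should collapse to monomer. Should it persist, make fresh sample buffer and dilute the lysate twofold, since too little SDS for the amount of protein is the next most likely cause.

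There's no need to restreak or go back to the freezer stock. The unboiled lanes on this gel are still informative, though I'd repeat it with a fully melted control for a figure.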